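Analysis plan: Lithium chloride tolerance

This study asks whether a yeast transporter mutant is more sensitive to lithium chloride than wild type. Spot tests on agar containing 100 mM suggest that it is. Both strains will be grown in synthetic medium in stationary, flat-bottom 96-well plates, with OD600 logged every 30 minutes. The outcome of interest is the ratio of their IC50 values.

Analysis will require wells with continuous lawns. Thinly seeded yeast form discrete microcolonies that the beam samples unevenly, so founder counts cannot justify an expected precision.

**Inoculum.** We will target a spectrophotometer OD600 of 0.01 in 200 µL. Because this is no universal threshold, we will pilot densities around it in quadruplicate and select the lowest giving uniform coverage and coincident curves.

**Dosing.** Ten twofold dilutions will descend from a final 200 mM. Wells will receive 100 µL each of double-strength cells and salt, mixed gently three to six times.

**Quality control.** After one day we will examine all wells that grew. Discrete colonies will trigger a repeat with more cells, mounds with more volume or fewer reads, and hollow centers with gentler, fuller mixing.

**Estimation.** ODs taken as untreated wild type exits exponential growth will be normalized to each strain's untreated control. We will fit y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)), with x as log10 concentration and H as slope, and report the mutant IC50 divided by the wild-type IC50.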